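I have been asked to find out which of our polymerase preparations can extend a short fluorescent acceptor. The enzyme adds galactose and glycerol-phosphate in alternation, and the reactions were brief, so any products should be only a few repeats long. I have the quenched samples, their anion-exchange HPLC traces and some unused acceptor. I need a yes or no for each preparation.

I cannot rely on later peaks. Galactose shortens retention and glycerol-phosphate lengthens it, so five or more complete repeats can leave the peak almost where it started, despite the extra charge. I will mix each sample with an equal volume of 2 M sucrose and run a 25% polyacrylamide gel, first checking that known short products separate from acceptor. After fluorescence imaging and Alcian blue and silver staining, I will count acceptor-dependent ladders or smears distinct from acceptor and single-transfer controls. I will save HPLC for single transfers and longer polymers.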